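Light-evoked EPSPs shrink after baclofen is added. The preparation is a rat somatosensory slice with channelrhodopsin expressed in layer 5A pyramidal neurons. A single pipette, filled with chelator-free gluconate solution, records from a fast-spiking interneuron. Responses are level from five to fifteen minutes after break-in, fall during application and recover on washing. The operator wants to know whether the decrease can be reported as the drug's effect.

The likely explanation is ordinary inhibition by baclofen, and the existing baseline is suitable.

Early baselines mislead at this synapse when the presynaptic pyramidal cell is patched whole-cell. Its dialysis appears to increase release for 20–30 minutes, which can offset a drug's inhibition. Here light drives unpatched pyramidal cells, and the only pipette is on the interneuron. That cause is absent, so there is no need to add a half-hour wait or exchange partners.

Proceed with the standard analysis.

1. Confirm that light power and pulse duration were constant and that access resistance changed by no more than 15%.
2. Average EPSP amplitudes over the baseline, the settled drug period and late washout.
3. Divide the drug mean by the baseline mean and subtract the result from one to obtain fractional inhibition.
4. Repeat across cells and animals, and report recovery alongside inhibition.

Check membrane potential and input resistance before assigning a site of action, since baclofen can also act postsynaptically. A level baseline followed by a reversible decrease supports reporting a drug effect.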